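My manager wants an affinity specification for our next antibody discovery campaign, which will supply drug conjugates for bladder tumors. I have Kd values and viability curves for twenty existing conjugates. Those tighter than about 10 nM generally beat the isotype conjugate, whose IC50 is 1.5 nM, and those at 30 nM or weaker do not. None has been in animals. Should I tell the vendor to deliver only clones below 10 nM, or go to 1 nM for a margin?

Neither limit is supported yet, because your boundary may simply mark where the assay stops detecting targeting. Put the isotype IC50 into C/(C + Kd). Ignoring avidity, a 30 nM binder occupies only about 5% of its antigen when background killing is already substantial. Such a conjugate can match isotype in culture and still control tumors best, since tighter binders tend to stall near vessels and clear faster through their target. Your specification would exclude it from the entire campaign.

Ask the vendor for varied affinities and epitopes. Accept candidates on internalization, conjugate quality and specific binding after conjugation, titrated well above Kd.

Meanwhile, test a spread of your existing conjugates in xenografts, with an isotype arm, equimolar dosing and matched drug loading. Cut doses about threefold until differences appear. Record regrowth through six to seven weeks and circulating antibody through at least three, then judge durable low-dose control and tolerability.

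The evidence for moderate binders is slim and defines no optimal Kd, so any specification should come from those animals.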